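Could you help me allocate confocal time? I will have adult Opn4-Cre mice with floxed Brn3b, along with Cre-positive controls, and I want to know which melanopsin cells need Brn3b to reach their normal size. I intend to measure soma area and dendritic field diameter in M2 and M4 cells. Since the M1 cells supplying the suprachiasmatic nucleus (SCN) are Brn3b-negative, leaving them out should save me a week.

Spend that week on the M1 cells, or you will miss part of your answer. Their somas and arbors get smaller in this knockout, as those of M2 and M4 cells do. Their negative label records only that they survive Brn3b-driven ablation.

First mark them. One option is to inject the SCN bilaterally with 150 nl of a retrograde, Cre-dependent AAV reporter at about 8 × 10^12 GC/mL. Count the cells and compare their dimensions between genotypes at matched retinal positions. Expect the number of melanopsin-labeled cells to hold steady.

Whether they need their own Brn3b is less clear, since the evidence that they contain a little of its mRNA is thin. Run in situ hybridization on both genotypes in one batch and score individual labeled cells. Confirm deletion, because unexcised cells would inflate the knockout background.

If most control cells exceed that background, call them low-expressing and plan a deletion restricted to them. If only some do, analyze the population as possibly mixed. If none do, report expression as undetected and pursue earlier expression or indirect effects.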